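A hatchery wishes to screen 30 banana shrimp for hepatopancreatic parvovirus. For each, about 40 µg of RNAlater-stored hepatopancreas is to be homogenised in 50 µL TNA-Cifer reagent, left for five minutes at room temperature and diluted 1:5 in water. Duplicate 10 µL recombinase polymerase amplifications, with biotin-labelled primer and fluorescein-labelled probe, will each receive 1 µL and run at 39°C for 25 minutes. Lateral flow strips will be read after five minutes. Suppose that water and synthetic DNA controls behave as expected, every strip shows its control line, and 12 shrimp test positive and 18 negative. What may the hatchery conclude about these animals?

Your negatives deserve the closest look, because the strip's control line shows only that it ran, and synthetic DNA in water says nothing about inhibition by extract. Hepatopancreas contains nucleases, proteases and endogenous biotin, while RNAlater brings ammonium sulfate. However, 40 µg in 50 µL, diluted fivefold, puts only about 0.16 µg of tissue into each reaction. Even a tissue-sized volume of RNAlater would add roughly 0.1 mM salt or less, and the biotin would be orders of magnitude below the amount of labelled primer or the strip's capacity. The extraction reagent ends up at 2%, having been diluted as intended for direct amplification. Twelve positives also show that this mixture supports amplification and detection. Inhibition would have to be strong and specific to certain animals to explain the negatives, which is unlikely at this loading. Spiking a few negative extracts with a low dose of target would confirm that.

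Could the reagents instead create positives, by linking the two labels through a primer and probe artefact? Clean water controls and 18 negative extracts handled identically argue against that.

The small input does limit sensitivity. If the assay needs roughly 10–100 copies per reaction, that corresponds to about 10^5–10^6 copies per milligram of tissue. Established infections in this target organ commonly exceed that, but early or patchy ones could be missed.

The hatchery can take the results at face value as a screen. Twelve of the 30 shrimp, or 40%, carry hepatopancreatic parvovirus DNA and should be treated as infected, although that does not establish disease. The other 18 have no detectable virus and are unlikely to be heavily infected. If they shared water with the positives, treat them as exposed, and use qPCR on a larger extracted sample before calling any of that stock virus-free.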